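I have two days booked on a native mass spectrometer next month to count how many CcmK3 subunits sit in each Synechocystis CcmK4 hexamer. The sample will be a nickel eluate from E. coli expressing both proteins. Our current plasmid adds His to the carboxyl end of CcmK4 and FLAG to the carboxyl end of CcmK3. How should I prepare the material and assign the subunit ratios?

What an affinity eluate reveals depends on where the tags sit. C-terminally tagged CcmK4 appears to be clipped, which would confuse mass assignments, and same-end tagging weakens the CcmK3 signal. Switch to N-terminal His on CcmK4, keeping C-terminal FLAG on CcmK3. Because the evidence is qualitative, confirm intact bait and a clear FLAG band beside a His-CcmK4 plus FLAG-CcmK4 control. Then isolate and dissociate each hexamer species. Expect pure CcmK4 hexamers alongside mixed ones containing usually one CcmK3, sometimes two. For untested pairs, screen all four tag-position combinations by co-expression before booking instrument time.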